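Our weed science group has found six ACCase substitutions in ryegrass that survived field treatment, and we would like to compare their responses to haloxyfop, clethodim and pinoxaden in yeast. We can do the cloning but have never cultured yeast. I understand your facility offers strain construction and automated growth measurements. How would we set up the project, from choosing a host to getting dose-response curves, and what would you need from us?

I would use Saccharomyces cerevisiae with its essential ACC1 gene replaced by a grass ACCase, through plasmid shuffling, and PDR5 deleted to reduce herbicide efflux. Full-length plastid ACCase complements poorly, so the established route is a chimera of wheat cytosolic ACCase and the plastid carboxyltransferase region. Using ryegrass for that region is closer to your field material, while the published wheat chimera is the safer fallback.

You would clone the wild type and six variants, ideally adding a known resistant control such as I1781L, and we would handle the yeast work. Start with the wild type, so we can confirm complementation and herbicide sensitivity before you build the rest. Medium pH may affect each herbicide's uptake and stability differently, so we would pilot each at about pH 4 and 6, with matched solvent controls. Any that cannot inhibit the wild type would need enzyme or plant assays instead.

We would then test three independent isolates per construct against eight to ten threefold dilutions at each herbicide's better pH, starting near 100 µM (higher if needed, as yeast can require far more than the isolated enzyme) with DMSO constant at 1% or less. Reading OD600 in 96-well plates for two to four days, in three separate runs, gives growth curves for fitting EC50 values and resistance ratios. A strain retaining yeast ACC1 controls for unrelated toxicity. Allow roughly three to four months, and expect rankings of variants for each herbicide rather than field rates.

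Please send the substitutions with their numbering convention, your susceptible reference sequence and, once ready, fully sequenced plasmids. We would also need analytical-grade haloxyfop-P acid, fresh clethodim and pinoxaden, preferably with its active metabolite, because yeast may not activate esters reliably.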